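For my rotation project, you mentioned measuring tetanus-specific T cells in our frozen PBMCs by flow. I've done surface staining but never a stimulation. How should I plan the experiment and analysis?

I'd use an activation-induced marker assay. You culture PBMCs overnight with tetanus antigen, then surface stain for markers that responding cells turn on, so the culture is your only new skill. Expect mainly CD4 responses, roughly 0.1 to 1% of CD4s.

1. Practise on two or three donors, ideally including someone recently boosted. Allow about 10 million frozen cells each, and titrate antibodies on stimulated cells.
2. Thaw quickly in the morning, wash in warm medium and count, aiming for over 80% viability. Rest for about four hours at 37°C in RPMI with 5% human AB serum, which usually gives less background than FBS.
3. Plate a million cells per well in 200 µL in a 96-well U-bottom plate, keeping everything sterile. Set up duplicate tetanus wells (peptide pool at 1 µg/mL per peptide), duplicate negatives with matched DMSO below 0.5%, and a positive control with PHA at about 2 µg/mL. Whole toxoid at 2 to 5 µg/mL also works, with medium as its negative control.
4. Incubate for 20 to 24 hours. Leave out brefeldin and monensin, which stop markers reaching the surface.
5. Stain for viability, CD3, CD4, CD8, CD14/CD19, CD45RA, CCR7, OX40, CD137 and CD69. Use extra stimulated cells for fluorescence-minus-one controls, and collect at least 100,000 CD4 events per well.
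6. Gate live, single, CD14/CD19-negative CD3+CD4+ cells, then OX40+CD137+ cells. Place that gate using the negative and positive controls, and keep it identical across each donor's wells.
7. Subtract the mean negative frequency from the tetanus frequency. Define a response beforehand, for example threefold background with at least 20 excess events, and plot one point per donor. Responders should be mostly memory cells.

If PHA fails, check cell health and staining. If only tetanus fails, try a known responder and fresh antigen. Should you later want cytokine profiles, use a six-hour peptide stimulation with brefeldin for the last four, followed by intracellular staining.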